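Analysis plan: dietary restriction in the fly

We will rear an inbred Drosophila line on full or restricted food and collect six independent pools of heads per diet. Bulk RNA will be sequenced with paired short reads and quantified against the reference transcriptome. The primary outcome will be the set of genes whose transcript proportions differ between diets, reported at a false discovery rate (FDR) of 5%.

Using catchSalmon on 100 Salmon Gibbs resamples, we will divide each transcript's counts by its quantification overdispersion, filter, normalize, and apply edgeR's glmQLFit and diffSplice. This combination ranks best and controls FDR in simulated mouse data, with division's own role unresolved. We will not reuse that input indiscriminately, since there it controls DEXSeq's gene-level FDR but scarcely helps DRIMSeq and degrades satuRn's rankings. As laboratories' findings conflict, we will compare tools and inputs on simulated fly reads mirroring our design. We will retain edgeR unless that comparison clearly favors an alternative.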